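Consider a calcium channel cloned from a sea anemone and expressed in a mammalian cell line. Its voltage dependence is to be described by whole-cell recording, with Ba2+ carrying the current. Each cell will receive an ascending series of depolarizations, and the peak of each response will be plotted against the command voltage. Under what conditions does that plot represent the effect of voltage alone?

First repeat one fixed step, such as +10 mV, and plot peak amplitude against pulse number. The need for this follows from how the curve is assembled.

Write the peak on pulse n as I(n) = F(V) × A(n), where F is the response to voltage and A describes any change over the series. In an ascending protocol, V and n rise together. The plot has the shape of F only if A is constant, and one series cannot separate the two. Fixing V makes F cancel, leaving I(n)/I(1) = A(n)/A(1).

For Trichoplax CaV2 in HEK-293T cells, A is constant in Ca2+ but falls in Ba2+, even with 60 s rests at -100 mV. A generous pause therefore does not guarantee comparable sweeps. In that system, a brief, strongly negative prepulse stops the fall. This suggests a procedure for the anemone channel.

1. If the repeated peaks are level, use ordinary steps.
2. If they fall, hold at -100 mV with 30 s between sweeps, and run the fixed step with and without 50 ms at -200 mV immediately before each depolarization.
3. Limit this to a few cells at first, because -200 mV can damage seals.
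4. Compare the two plots of peak against pulse number.

A constant A need not equal its original value. The stabilized Trichoplax current is smaller than the first Ba2+ current without a prepulse. It follows that any ions or channels being compared must share the same prepulse, and that it must be reported with any Ba2+/Ca2+ ratio.

Does the derivation guarantee success? It shows that a fixed step will expose a drifting amplitude, but it cannot show that the Trichoplax remedy transfers to an anemone channel. That part is only worth trying. If the prepulse flattens the plot, build it into every sweep of the voltage series.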